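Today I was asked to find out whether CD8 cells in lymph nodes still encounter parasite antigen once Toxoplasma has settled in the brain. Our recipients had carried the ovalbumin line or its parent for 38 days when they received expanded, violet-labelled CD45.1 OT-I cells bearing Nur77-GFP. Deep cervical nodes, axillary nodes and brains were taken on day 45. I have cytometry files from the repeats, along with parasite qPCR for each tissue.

I must first compare dye dilution between the two infections. GFP could be indistinguishable this late even with roughly five times the proportion of fully diluted cells, so I will trust it only if it separates the groups.

Within CD45.1 donors, I will find the percentage whose violet signal matches unlabelled host CD8 cells. Then I will subtract the parental mean from the ovalbumin mean, node by node, looking for a consistent excess across repeats.

I will treat axillary nodes as test samples too. They could match the cervical nodes even with nearly blank qPCR.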